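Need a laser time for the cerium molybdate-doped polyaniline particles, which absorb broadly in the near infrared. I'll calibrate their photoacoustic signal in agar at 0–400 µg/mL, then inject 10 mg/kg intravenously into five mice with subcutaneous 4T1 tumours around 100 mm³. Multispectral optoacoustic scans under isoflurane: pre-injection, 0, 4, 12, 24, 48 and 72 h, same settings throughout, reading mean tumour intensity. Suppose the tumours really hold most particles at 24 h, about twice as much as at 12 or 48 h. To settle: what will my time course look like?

Photoacoustic intensity depends on absorption and on how much light reaches the tumour, so the agar calibration won't give exact concentrations in tissue. Could that also move the apparent peak? Signal per particle, or the background, would have to change enough between scans to erase a twofold difference in loading.

These tumours are only about 6 mm across and lie just under the skin, and each is compared with itself at fixed settings. Attenuation should therefore be similar across scans. Haemoglobin adds a background that the pre-injection scan estimates. Polyaniline absorption varies with pH, but the particles should meet broadly similar tumour conditions from 12 to 48 h. Particles still in the blood will contribute mainly to the earliest scans, and tumour growth over a day is modest. These effects could alter the peak's height, but there is no good reason to expect them to reverse the ranking.

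The time course should start at the tissue baseline, perhaps step up just after injection, climb through 4 and 12 h, peak at 24 h, and fall at 48 h and probably further at 72 h. After subtracting each mouse's baseline, the 24 h signal should be roughly twice that at 12 or 48 h. The raw ratio will be smaller because it includes the background. Five mice measured repeatedly should be enough to show that shape, and the laser time is 24 h after injection.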